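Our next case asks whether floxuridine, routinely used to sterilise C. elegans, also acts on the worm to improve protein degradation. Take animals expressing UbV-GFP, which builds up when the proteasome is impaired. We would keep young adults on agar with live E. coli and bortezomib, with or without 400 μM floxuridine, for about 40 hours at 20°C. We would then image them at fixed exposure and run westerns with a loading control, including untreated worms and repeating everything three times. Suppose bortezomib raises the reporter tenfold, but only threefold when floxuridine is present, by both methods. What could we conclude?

Let's imagine that we announce better degradation and turn out to be wrong. Imaging and westerns both measure how much reporter is present, so their agreement can't exclude reduced synthesis. How much would we need? Going from tenfold to threefold requires about 70% less production, and the loading control could miss that because abundant proteins turn over slowly. Floxuridine can disturb RNA metabolism, but its main target is thymidylate synthesis, and adult somatic cells no longer divide. Some reduction is plausible, but one that large is less likely. Losing embryos shouldn't explain it either, since the signal also falls in images, where we can inspect adult tissues.

We should also look at the food, because every plate carries live bacteria. E. coli can convert floxuridine into other fluoropyrimidines, which may alter its potency. Yet that would still deliver active drug to the worm, and at 400 μM the animal already has substantial direct exposure. To overturn our reading, the bacteria would have to produce most of the effect themselves, perhaps through infection or by changing bortezomib availability. Ordinary food strains cause little infection in young adults over 40 hours, and we have no particular reason to expect floxuridine to make them remove much more bortezomib. Bacteria may modify the effect, but they are a less likely explanation for all of it.

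So we can conclude that floxuridine substantially reduces reporter accumulation under proteasome inhibition, most likely because the worms maintain ubiquitin-dependent degradation better. It is therefore not a neutral sterilising agent in this assay. We haven't shown that the proteasome itself is more active, or that the effect is independent of sterility. A stable reporter driven by the same promoter and a repeat on killed bacteria would firm up the interpretation, and we would expect the protection to persist.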